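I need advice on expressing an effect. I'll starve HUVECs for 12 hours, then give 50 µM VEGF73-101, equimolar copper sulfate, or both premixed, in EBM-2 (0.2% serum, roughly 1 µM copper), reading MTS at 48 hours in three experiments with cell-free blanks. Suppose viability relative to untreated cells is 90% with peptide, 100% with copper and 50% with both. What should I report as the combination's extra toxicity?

Once in the well, your peptide can stay free, bind copper, stick to surfaces or be degraded. The medium's own copper could therefore make the peptide-only condition partly a complex treatment. However, 1 µM copper can occupy at most about 2% of 50 µM peptide at one-to-one binding, and medium ligands will compete for it. On a rough linear estimate, that contributes about one percentage point of toxicity. Even if it caused the entire 10% loss, your extra effect would only move from 40 to 50 points.

The added copper will distribute among peptide, amino acids and the small amount of albumin, and some will enter cells. The peptide may change that delivery, but this would be part of the combination's effect, so you need only avoid attributing everything to an intact complex.

Finally, cells convert MTS into soluble formazan, with no extraction step in which to lose it. Copper or peptide could alter the colour directly, but treatment-matched blanks cover that, and the 100% copper-only reading argues against appreciable interference. The signal reflects cell number and metabolism, so it does not by itself establish cell death.

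Independent action predicts 0.90 × 1.00, or 90% viability, against your observed 50%. Report an extra loss of 40 percentage points of MTS viability, equivalent to 44% below the expected value (an observed-to-expected ratio of 0.56). Calculate this within each experiment and give the mean and interval, stating the doses and the 48-hour time point. No correction for background copper is needed.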